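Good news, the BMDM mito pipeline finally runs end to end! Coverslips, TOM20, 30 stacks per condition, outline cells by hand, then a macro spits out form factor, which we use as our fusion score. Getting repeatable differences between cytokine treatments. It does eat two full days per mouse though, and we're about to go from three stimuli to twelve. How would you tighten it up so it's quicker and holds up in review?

I'd automate the outlining first, then move to glass-bottom 96-well plates with automated acquisition. Add a nuclear dye and a whole-cell stain such as HCS CellMask, segment with Cellpose, and feed the masks into your existing macro. Your hand outlines give you a benchmark, so check that automation recovers the differences you already have, and inspect masks from every new stimulus because macrophage shape changes so much.

Start with about 20,000 to 30,000 cells per well and three wells per stimulus, with a whole mouse on each plate. Skip the outer wells and shuffle positions between mice. Saved positions and autofocus at 60x or 63x should get you around 100 cells per condition with little supervision. Test on existing stacks whether a few planes give the same answer, particularly in the roundest cells. Without a motorised stage, use chambered coverglasses and choose fields in the nuclear channel.

For review, the main weakness is calling form factor a fusion score. It measures shape, which can also change through reduced fission, swelling or crowding. Check your untreated cells now. If their mitochondria are tubular, fragmentation should lower the score as usual. If they're dots scoring near the minimum of 1, as they can be in macrophages, budding during fission can raise it, so even a repeatable increase could mean fragmentation. In that case, inspect high-scoring objects for buds or dumbbells versus smooth tubules, and measure size independently for key stimuli, ideally by TEM at the same time point. Smaller profiles support fragmentation, and longer ones elongation.

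Either way, call it form factor, and report branch length, fragment count per mitochondrial area and cell area alongside it. Cell area matters because a flatter cell can score differently just by separating its mitochondria. If you want to claim fusion, measure the spread of matrix-targeted photoactivatable GFP for two or three key stimuli. Blots for OPA1, the mitofusins and phosphorylated DRP1 are easier, but only supporting evidence.

Treat the mouse as your replicate. Four to six is a reasonable starting point, refined using your current variance. Compare each stimulus with that mouse's untreated control using repeated-measures ANOVA with Dunnett's correction, and include 10 µM FCCP for 30 to 60 minutes as a fragmentation control.

Before scaling up, run one mouse in both formats with your original three stimuli, then lock the settings. Freeze spare marrow as you go, so that reviewer requests don't need new animals.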